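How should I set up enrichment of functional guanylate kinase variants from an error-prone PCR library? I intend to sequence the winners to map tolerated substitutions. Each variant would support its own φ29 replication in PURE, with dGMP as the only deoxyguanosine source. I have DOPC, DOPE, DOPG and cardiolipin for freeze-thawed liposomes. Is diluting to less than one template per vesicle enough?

No. Dilution reduces co-encapsulation, but in that membrane inactive templates replicate substantially even when the producers are different liposomes. Charge doesn't guarantee that a nucleotide's benefit stays put, so dead variants can ride along into your sequencing.

Switch to 35/25/8.5/1.5/30 mol% DOPC/DOPE/DOPG/cardiolipin/cholesterol. That about doubles the producers' amplification advantage in separately loaded 1:1 mixtures, though this isn't a forecast of library enrichment. Some inactive DNA will still amplify, so recovery alone doesn't prove function. Because more than two days at −20 °C can compromise cholesterol-containing lipid-coated beads, start every round with a new batch.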